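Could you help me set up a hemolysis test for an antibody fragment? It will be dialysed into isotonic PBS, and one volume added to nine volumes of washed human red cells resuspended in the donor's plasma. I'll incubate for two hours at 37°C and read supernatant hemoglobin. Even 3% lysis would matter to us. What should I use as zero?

Osmotic shock is most people's first fear, but your isotonic stock takes care of that.

You are seeking a small signal over a control, and small signals get lost when the control procedure produces the same response. In mouse pain research, even a saline injection activates amygdala neurons, blurring the contrast with a painful chemical. In hemolysis assays the trouble requires control cells left without protein. They can lyse in bare buffer while a test protein probably shelters its own cells, so subtraction hides weak activity.

Your cells will be in plasma, so every well already contains abundant albumin, and the ordinary buffer control is right. Add one volume of dialysis buffer to nine of the same suspension for zero, and lyse another portion with detergent for 100%. Incubate them alongside the samples, spin, and calculate 100 × (test − buffer)/(full − buffer).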